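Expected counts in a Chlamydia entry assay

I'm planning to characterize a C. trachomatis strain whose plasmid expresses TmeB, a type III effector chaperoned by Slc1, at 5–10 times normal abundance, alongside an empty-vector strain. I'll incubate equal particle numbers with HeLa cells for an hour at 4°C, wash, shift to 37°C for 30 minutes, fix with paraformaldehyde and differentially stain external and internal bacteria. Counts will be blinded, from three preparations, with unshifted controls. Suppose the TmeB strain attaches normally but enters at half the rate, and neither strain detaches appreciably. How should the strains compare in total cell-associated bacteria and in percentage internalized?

At 4°C, elementary bodies attach to HeLa cells but are not taken up, and washing removes the unbound ones. Warming then starts entry in that fixed, attached population. Antibody applied before permeabilization labels only external bacteria, while a second stain afterwards labels them all, so the difference gives the internal count. Entry moves a bacterium from one category to the other without changing the total, and 30 minutes is far too short for replication.

With equal input, normal attachment and no appreciable detachment, the two strains should have the same total number of cell-associated bacteria per cell, within counting error. The unshifted controls should show that same total, with almost none scored as internal.

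The percentage internalized should be lower for the TmeB strain, at about half the empty-vector value while uptake is still roughly linear. If the control is nearing completion by 30 minutes, the gap will be less than twofold. As a rough illustration using first-order uptake, 30% internalized in the control would correspond to about 16% in the TmeB strain, and 60% would correspond to about 37%.

Excess TmeB might slow entry by occupying Slc1 and reducing export of its other clients, such as TarP. To alter this prediction, though, it would have to change attachment or retention, and you have specified that both are normal. Chaperone competition would matter for a later claim about TmeB's normal function, but a halved entry rate gives the same counts whatever its cause.

Expect equal totals, with the TmeB strain showing roughly half the percentage internalized and correspondingly more bacteria remaining on the cell surface.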